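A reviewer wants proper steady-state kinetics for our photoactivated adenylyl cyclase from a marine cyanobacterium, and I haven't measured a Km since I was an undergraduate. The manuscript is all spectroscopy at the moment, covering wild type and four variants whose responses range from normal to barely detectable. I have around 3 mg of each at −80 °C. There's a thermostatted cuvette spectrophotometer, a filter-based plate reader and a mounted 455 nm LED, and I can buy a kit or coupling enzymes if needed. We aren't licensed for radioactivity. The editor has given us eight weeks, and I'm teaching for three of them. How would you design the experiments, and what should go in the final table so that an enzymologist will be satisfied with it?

I'd measure initial rates by quenching timed samples and quantifying cAMP, using HPLC if you can borrow one or an ELISA on your plate reader. Coupled pyrophosphate detection is quicker for active variants, but struggles with weak ones and with LED interference.

Assay all five proteins under continuous light and in darkness, since even a variant with a barely detectable spectral response may be active. A low yield per flash can still build up the lit state under steady light. Protein already active in darkness may also shrink difference spectra, so compare absolute dark rates with wild type.

Start with 100 µL reactions at 25 °C in 50 mM Tris pH 7.5, 100 mM NaCl and 10 mM MgCl₂. Try 0.1 to 1 µM enzyme, increasing it for dark reactions and variants that prove slow. Use eight ATP concentrations spanning 0.2 to 5 times Km, located by a pilot from 10 µM to 3 mM. Take four time points below 10% conversion, quenching in 0.1 M HCl. Confirm for each protein that doubling the enzyme doubles the rate and doubling the light changes nothing. Handle dark samples under red light and include ATP-matched blanks.

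Allow one week for pilots, three for triplicates and one for writing. Once linearity is established, single time points save ELISA plates. Fit the Michaelis-Menten equation directly, or the Hill equation if the curves are sigmoidal.

Tabulate kcat, Km and kcat/Km in light and dark, plus fold activation, with errors and replicate numbers. Footnote the buffer, temperature, irradiance, flavin occupancy and whether kcat is per monomer. Where saturation is unreachable, report only kcat/Km, and give detection limits for inactive samples. Put the fitted curves in the supplement.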